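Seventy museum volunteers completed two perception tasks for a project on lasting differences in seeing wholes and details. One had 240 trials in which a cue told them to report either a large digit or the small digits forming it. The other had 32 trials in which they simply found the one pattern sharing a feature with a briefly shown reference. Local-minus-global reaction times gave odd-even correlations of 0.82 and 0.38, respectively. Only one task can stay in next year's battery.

**1. What is the usual way to choose, and what is wrong with it?**

Most people would keep the digits for their higher odd-even correlation, assuming that time erodes both scores equally. It does not. Cued bias probably reflects temporary states, which odd and even trials share but separate visits do not. Expect it to retest at 0.3-0.4, even with many trials. Uncued matching can approach 0.7, although it too is a reaction-time difference.

**2. Can a score with halves correlating at 0.38 really do that well?**

Yes. Correcting the half-test correlation h to full length with 2h/(1+h) gives 0.55. Each half supplies at most eight responses per median, and with seventy people the corrected figure could be off by about 0.2. It is no firm upper limit.

**3. What should the team do?**

They should provisionally keep pattern matching. Support for its reaction-time score is still thin, so they should invite the volunteers back, correlate the visits and bootstrap participants for intervals. If retest equals or exceeds the low odd-even value, they should lengthen the task.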